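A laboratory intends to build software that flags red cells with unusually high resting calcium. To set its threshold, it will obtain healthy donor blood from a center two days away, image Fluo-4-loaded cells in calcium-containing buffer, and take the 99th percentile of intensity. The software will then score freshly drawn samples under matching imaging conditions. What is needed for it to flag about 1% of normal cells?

Let T be the reference threshold and G(T) the fraction of fresh healthy cells below it. The fraction flagged is 1 − G(T), which equals 1% only when shipped and fresh cells share their 99th percentile.

Routine shipping threatens that equality. Within three days in heparin or EDTA at ambient temperature, healthy cells become brighter at rest. If their upper tail rises too, T is too high and unusual fresh cells escape notice. This follows whether the cause is calcium or dye handling, which remains an open question.

The reference blood should therefore travel in citrate-phosphate-dextrose-adenine at 4°C and be imaged promptly, no later than 72 hours after collection.

Outcomes aren't uniform between labs, and a preserved average needn't mean a preserved tail. Hold several local donors' blood that way for two days, redraw them into heparin, and compare hemolysis and 99th percentiles in a single session. If hemolysis is comparable and the discrepancies, with their spread, barely alter the flagged fraction, set T from cold shipments. Otherwise, build the reference from fresh local blood.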